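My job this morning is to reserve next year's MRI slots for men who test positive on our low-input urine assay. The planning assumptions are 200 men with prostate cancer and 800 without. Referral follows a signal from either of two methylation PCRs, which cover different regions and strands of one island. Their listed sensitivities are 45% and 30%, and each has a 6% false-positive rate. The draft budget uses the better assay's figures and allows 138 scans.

That draft assumes the second PCR flags nobody new. With scarce, broken DNA, each samples different molecules, so I should start from independence and keep about 70% of the gain.

For cancers, 0.45 + 0.30 − 0.45 × 0.30 gives 61.5%. Discounting the gain over 45% leaves about 57%, or 113 men. False positives accumulate likewise, reaching about 10%, or 80 men. I'll provisionally request around 195 scans. The 70% is poorly pinned down, so I'll revise the booking after checking paired calls in our first specimens.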